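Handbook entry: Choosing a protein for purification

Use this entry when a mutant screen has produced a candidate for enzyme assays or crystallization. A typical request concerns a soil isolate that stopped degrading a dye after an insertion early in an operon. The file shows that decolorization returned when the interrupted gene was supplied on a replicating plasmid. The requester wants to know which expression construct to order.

Such rescue can come from the supplied gene or from reactivated downstream genes, apparently through plasmid recombination with the chromosome. How often this happens is unknown, so check before ordering.

1. Immunoblot a downstream protein in the assayed wild-type, mutant, empty-vector and rescued cultures, because even independent transformants can all regain it.
2. Examine rescued clones by vector-to-chromosome PCR and with primers outside the cloned region, because these reveal integration and repair, respectively.
3. Order the candidate if rescue occurs with downstream genes silent. Otherwise wait, because you could purify the wrong protein.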